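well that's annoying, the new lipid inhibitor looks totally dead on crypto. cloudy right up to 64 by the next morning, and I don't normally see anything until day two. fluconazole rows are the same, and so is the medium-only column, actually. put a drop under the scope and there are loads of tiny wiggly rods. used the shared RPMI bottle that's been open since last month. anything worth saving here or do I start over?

Start over, but don't write off the inhibitor. Motile rods and a cloudy medium-only column mean bacterial contamination, so this plate says nothing about antifungal activity. The shared RPMI is the likeliest source, followed by other shared liquids, reservoirs or tips.

- Discard the plate and any dilutions made with that RPMI. Pull the bottle from use and warn anyone else using it.
- To confirm the source, incubate a few mL overnight at 35°C beside fresh medium, and spread 100 µL on LB or blood agar. If it stays clean, test your saline, water and MOPS, and replace the consumables.
- Keep your compound stocks if they're in neat DMSO, which is very unlikely to support bacteria. Replace or check any aqueous stock that shared tips with the medium.
- Restreak the Cryptococcus from the freezer, or use your existing plate if it looks pure under the microscope.

Repeat with fresh, filter-sterilised RPMI-MOPS in your own small aliquots, keeping the fluconazole, growth and medium-only controls, and read at 72 hours. I wouldn't add antibiotics, since they can hide the problem. If compound is scarce, incubate a medium-only plate overnight while the yeast grows up, so you know everything is clean before using more.

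If the inhibitor still looks inactive on a clean plate, compare air and 5% CO2, both at 35°C with their own controls, before dropping it. Some lipid synthesis inhibitors work much better against C. neoformans at host-like CO2, though yours may not.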